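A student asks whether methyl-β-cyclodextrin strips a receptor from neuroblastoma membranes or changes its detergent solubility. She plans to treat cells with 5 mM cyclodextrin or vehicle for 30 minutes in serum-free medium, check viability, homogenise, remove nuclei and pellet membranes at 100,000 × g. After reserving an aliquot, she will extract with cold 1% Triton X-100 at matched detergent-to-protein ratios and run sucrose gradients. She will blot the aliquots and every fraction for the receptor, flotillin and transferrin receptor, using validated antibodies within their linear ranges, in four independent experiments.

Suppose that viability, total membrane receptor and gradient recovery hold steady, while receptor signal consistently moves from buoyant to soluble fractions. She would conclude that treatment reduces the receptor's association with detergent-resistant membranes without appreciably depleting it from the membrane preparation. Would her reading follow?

The two explanations predict different things, so we can start by tracking where the receptor goes. If cyclodextrin strips it away, the membrane aliquot taken before Triton should contain less. If its solubility changes, that aliquot should hold steady while signal moves across the gradient. She sees the second pattern. Steady recovery argues against selective loss of buoyant material, and blotting every fraction within the linear range makes a missed pool or saturated band unlikely. Unchanged viability weighs against dying cells as the cause.

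We should then check whether the two extractions are comparable. She matches detergent to protein, but cyclodextrin removes cholesterol, so treated membranes may meet somewhat more Triton per unit of lipid. That could contribute to solubilisation. However, the lipid loss is a consequence of the treatment itself, and she claims only that treatment reduces detergent resistance under these conditions. Serum withdrawal is shared with the vehicle group, and pelleting the membranes should leave little cyclodextrin to interact with Triton.

Could the markers mislead us? Flotillin may itself move after cholesterol removal, so it would make a poor normaliser, but her reading rests on the receptor's distribution across all fractions. Transferrin receptor locates the soluble material and would expose incomplete extraction. If flotillin shifts too, the disruption is broader than this receptor, which is compatible with her statement. Cold Triton can also rearrange lipids, and the high-speed pellet includes internal membranes. Those points would matter if she claimed that the receptor left rafts in living cells or remained at the cell surface, but she refers only to detergent-resistant membranes and the membrane preparation.

I am therefore quite confident that her reading follows, with little risk that receptor loss or unequal handling explains the pattern. She should go ahead as planned and, given those results, conclude that treatment reduces the receptor's association with detergent-resistant membranes without appreciably depleting it from the preparation.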